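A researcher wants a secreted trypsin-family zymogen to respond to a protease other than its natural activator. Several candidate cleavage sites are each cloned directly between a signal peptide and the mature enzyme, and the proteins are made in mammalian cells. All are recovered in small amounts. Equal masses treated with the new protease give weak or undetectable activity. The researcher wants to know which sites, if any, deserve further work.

**1. The usual approach substitutes each site for the propeptide and rejects weak performers, which can throw away good sites. Why?**

The readout reflects the scaffold as well as the site. Without trypsinogen's acidic, enterokinase-cleavable segment, expression can fall, and activity after activation can be severalfold lower or vanish altogether. Matching protein mass does not match the amount of activatable zymogen. The segment might help folding or site presentation, but the mechanism is unknown.

**2. What should be built before any site is rejected?**

Assemble signal peptide, acidic propeptide, candidate site, and mature enzyme, in that order. For trypsinogen, retain the complete native propeptide. For a relative, borrow trypsinogen's segment. The new cut must generate the exact mature N-terminus, thereby removing everything upstream. Place any purification tag at the C-terminus.

Express these beside the original constructs, and record yield and activity per milligram as separate quantities. This comparison is essential because support extends only to trypsin and granzyme B, with one site and one host. A site that recovers was being held back by its scaffold.

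**3. How should the rebuilt candidates be judged?**

First, follow each with and without activator to find the plateau, allowing hours for trypsin and about a day for granzyme B. Do not blame a weak signal on self-digestion without checking, as these enzymes can remain active for weeks, with 1 mM calcium present for trypsin.

Next, calculate the signal window as activated Vmax divided by untreated Vmax. A working construct may reach tens to around a hundredfold, with little shift in Km. Confirm propeptide removal by immunoblot and locate the cut by N-terminal sequencing.

Finally, challenge the constructs with other proteases expected in the samples. Leftover inserted residues may not keep the enzyme inactive after an upstream cut, so the design is unsuitable wherever enterokinase occurs. Check the sample matrix too, because serum inhibitors can block activators such as prostate-specific antigen.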